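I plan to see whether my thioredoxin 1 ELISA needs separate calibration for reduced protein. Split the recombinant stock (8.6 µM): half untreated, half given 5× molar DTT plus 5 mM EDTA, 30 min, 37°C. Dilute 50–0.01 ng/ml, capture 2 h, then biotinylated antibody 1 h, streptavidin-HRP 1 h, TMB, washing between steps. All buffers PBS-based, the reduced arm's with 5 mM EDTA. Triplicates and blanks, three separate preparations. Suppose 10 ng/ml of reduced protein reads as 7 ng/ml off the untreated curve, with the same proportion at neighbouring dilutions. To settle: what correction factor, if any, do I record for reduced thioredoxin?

A sandwich ELISA reports how much protein both antibodies recognise. Reducing thioredoxin 1 opens its disulfides and can change local shape or break up disulfide-linked dimers, so equal masses of reduced and untreated protein can give different signals.

The stock is roughly 100 µg/ml, taking the protein as 12 kDa. Reaching 10 ng/ml is about a 10,000-fold dilution, which brings the 43 µM DTT down to roughly 4 nM, far too little to harm the antibodies. EDTA stays at 5 mM, where it slows metal-catalysed reoxidation of the thiols.

Since only the reduced arm has EDTA, could it account for the lower signal? It would have to weaken binding or inactivate the peroxidase appreciably. Most antibody binding needs no metal, and neither does biotin-streptavidin binding. HRP does contain iron and calcium, but the iron is held in haem, and the structural calcium is tightly bound and not readily stripped from the folded enzyme in an hour at neutral pH. Only residual wash buffer then remains when the TMB goes in. EDTA is therefore an unlikely source of a 30% loss, and the difference is reasonably assigned to reduction.

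Recovery is 7/10, or 70%. The same proportion at neighbouring dilutions means that the curves are parallel over that range, so one multiplier is enough there.

**Record a correction factor of 10/7, or about 1.43.** Multiply values for reduced thioredoxin read off the untreated curve by this number, so that a reading of 7 ng/ml becomes 10 ng/ml. Calculate it from blank-subtracted readings for each of the three preparations, and report the mean and spread. It applies to protein reduced and assayed this way, across the dilutions where the proportion holds, and a separate reduced calibration curve is unnecessary within that range.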